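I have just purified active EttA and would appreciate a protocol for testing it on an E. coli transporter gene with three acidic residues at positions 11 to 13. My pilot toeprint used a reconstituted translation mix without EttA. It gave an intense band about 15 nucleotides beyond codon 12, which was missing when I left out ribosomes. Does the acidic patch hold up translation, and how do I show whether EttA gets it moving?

Run buffer and active EttA side by side and see whether the factor clears the band you already have. That comparison carries the answer.

Some early acidic motifs give no toeprint without EttA, probably because the ribosomes leave the message. Those sites call for capture with the ATPase-deficient mutant EttA-EQ2. Your pilot shows ribosomes staying at the patch without any factor, so you have no need to purify the mutant.

1. Build a control template in which the three acidic residues become their neutral counterparts, asparagine for aspartate and glutamine for glutamate. Keep the primer site unchanged.
2. Translate each template with either 5 µM EttA or an equal volume of its storage buffer. Use the pilot conditions for all four reactions.
3. Add a retapamulin or thiostrepton reaction for each template. This marks initiation and shows that the altered message still loads ribosomes.
4. Include ribosome-free reactions to reveal reverse transcriptase stops caused by the RNA itself. Extend the primer and resolve everything beside sequencing ladders.
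5. Count 15 to 16 nucleotides upstream from the toeprint to assign the P-site codon.
6. Compare the two buffer lanes. The band is specific to the patch only if neutralisation removes it. If it persists, look for another cause of the pause.
7. Compare the native lanes, allowing for loading, and repeat with independent reactions. A specific band that EttA clears indicates a stable stall that is rescued. If it stays unchanged, you have not shown rescue under these conditions, although you have not excluded a role for EttA.
8. Change the three residues individually in a reporter and measure expression with and without ettA. The P site can sit on an acidic codon or its neighbour, so the gel alone cannot tell you which residue is responsible.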